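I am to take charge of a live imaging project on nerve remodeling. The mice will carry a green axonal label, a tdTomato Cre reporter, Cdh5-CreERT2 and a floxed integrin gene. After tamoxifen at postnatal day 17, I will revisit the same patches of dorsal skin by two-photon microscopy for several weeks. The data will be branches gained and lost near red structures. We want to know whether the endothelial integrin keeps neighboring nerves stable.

A rushed analysis would call every red tube a vessel and blame endothelium for every new branch beside one. Some of those tubes will be perineurium, the nerve's own sleeve, which expresses Cdh5 and recombines with this driver. Watching a branch emerge over time will not tell me which cell's deletion caused it. My working description has to be integrin loss in "Cdh5-expressing cells".

I can fix the map first. After the last session, I will stain thick sections of the imaged patches for CD31 and neurofilament and match confocal stacks to the live images. Red, CD31-negative sleeves around axons will come off the vessel map. VE-cadherin would be no help, as it marks both structures.

More important is where the integrin disappears. I will sort tdTomato-positive cells from mutants and controls and pick out those lacking Pecam1 but expressing Krt19, Slc2a1, Itgb4 and Perp. I need to know whether they normally express our gene and whether it is gone after induction. Any labeled Schwann or mural cells get the same two questions.

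If the sleeves do lose it, I could test their contribution with Krt19-CreERT, which leaves skin vessels alone. That means 200 µg/g tamoxifen at day 17, followed by counts of branches per labeled nerve at days 32 and 49, with controls in the same phase of the hair cycle. That line also hits hair follicles, so I would record their shape and cycling. Extra branching with normal follicles would support a role for the sleeve. No change would leave the question open, given how sparsely the line labels, and would not let me credit vessels by elimination.

The sort therefore decides the breeding. If every labeled non-endothelial population either lacks expression or demonstrably keeps the gene, I will interpret the imaging as an endothelial knockout. If any expresses and loses it, I will repeat the imaging with an endothelial driver that I have confirmed spares those cells.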